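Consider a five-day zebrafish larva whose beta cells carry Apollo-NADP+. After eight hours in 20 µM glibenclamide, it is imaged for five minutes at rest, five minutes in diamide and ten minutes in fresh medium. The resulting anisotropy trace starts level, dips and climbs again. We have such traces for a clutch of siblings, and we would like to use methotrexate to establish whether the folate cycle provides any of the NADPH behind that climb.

Give methotrexate during only the eighth hour of stress, and measure r(20 min) − r(5 min), where r is anisotropy. To see why, note that r falls as free NADP+ rises. Suppose stress creates extra NADP+, E, of which a fraction f stays oxidised after washout. The plateau deficit then grows with f × E, even if half-time is unchanged. Late folate inhibition raises f once E exists. Continuous methotrexate may also inhibit NAD kinase, keeping E near zero and erasing the deficit. Shorter stress may likewise leave E small. This model is inferred, so test it by measuring NADP pools.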